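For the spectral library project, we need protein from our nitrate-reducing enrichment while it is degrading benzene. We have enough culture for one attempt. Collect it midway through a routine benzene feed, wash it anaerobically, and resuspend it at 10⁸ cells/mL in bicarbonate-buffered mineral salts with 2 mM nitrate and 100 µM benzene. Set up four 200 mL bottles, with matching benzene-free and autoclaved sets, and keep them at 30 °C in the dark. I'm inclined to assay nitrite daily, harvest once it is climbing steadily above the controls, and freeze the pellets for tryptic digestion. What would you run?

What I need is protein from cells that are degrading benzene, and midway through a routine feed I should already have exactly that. After the transfer, I need a sign that they are still doing it, so what else could make nitrite rise in these bottles? Washing removes dissolved organics from the old medium, and bicarbonate-buffered salts supply no new ones. Stored carbon and dead cells could support some nitrate reduction, but the benzene-free set has those too, and the autoclaved set covers abiotic chemistry. That leaves benzene as the reasonable explanation for a sustained excess. If handling caused a lag, the rise would simply come later.

The amounts also work. At 30 electrons per molecule, 100 µM benzene could reduce at most 1.5 mM nitrate to nitrite, so 2 mM is enough, and even a fraction of that yield is easy to measure. Each bottle holds 2 × 10¹⁰ cells, probably a milligram or more of protein.

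I'll go ahead as planned, assay nitrite daily, and harvest while it is climbing steadily above the controls. The pellets will be frozen promptly for digestion.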